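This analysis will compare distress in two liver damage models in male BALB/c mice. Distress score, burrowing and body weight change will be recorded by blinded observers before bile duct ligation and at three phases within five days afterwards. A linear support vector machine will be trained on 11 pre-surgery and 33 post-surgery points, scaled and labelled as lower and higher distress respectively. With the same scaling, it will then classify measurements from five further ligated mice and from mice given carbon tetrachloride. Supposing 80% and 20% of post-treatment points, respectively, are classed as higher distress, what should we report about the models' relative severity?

Let's draw three axes for distress score, burrowing and weight change, with a plane separating mice before and after ligation. We are asking how often each model lands on the distressed side.

Could that plane be an accident of 44 points, some from the same animals? We are fitting only three weights and an intercept, and ligation should move all three measures strongly in predictable directions. There is little room to fit noise. The five further mice also test this directly, because 80% of their points are classed as higher distress without having contributed to training. That estimate is coarse, but a slightly misplaced boundary is unlikely to create a 60-point gap.

Next we ask what else differs between the groups. Ligation includes anaesthesia and laparotomy, and the classifier learned that pattern, so it might undercount distress of another kind. To reverse the ranking, though, carbon tetrachloride would have to cause greater suffering while mostly sparing appearance, burrowing and weight. These are general welfare measures that respond to toxic illness too, and strain, sex and scaling are shared. Surgery itself belongs in the comparison, since every ligated mouse undergoes it.

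Timing also deserves a look, because carbon tetrachloride's effects peak and recede after each dose. Sampling only on recovered days would flatter it. Nothing given suggests that schedule, so we should state the observation times and confine the claim to them.

We should report that bile duct ligation caused more distress than this carbon tetrachloride regimen over the phases assessed, with 80% versus 20% of measurements classed as higher distress, and with uncertainty calculated by mouse. Those percentages describe how often a threshold was crossed, so they don't mean four times the severity, or that carbon tetrachloride is free of distress. The ranking stands for the procedures as performed, surgery included.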